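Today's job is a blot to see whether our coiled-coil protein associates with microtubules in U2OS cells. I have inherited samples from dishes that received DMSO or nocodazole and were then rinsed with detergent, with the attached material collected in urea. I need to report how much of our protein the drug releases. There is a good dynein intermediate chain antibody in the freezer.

Most people would divide by dynein to correct loading, but that could manufacture a loss. While nocodazole depletes residual tubulin, it increases dynein, dynactin, BICD2 and LIS1, apparently by sending them to the detergent-resistant nuclear envelope. Any band's change, including ours, is gain on other retained structures minus loss from microtubules. I will load equal cell equivalents, verify that tubulin and MAP4 drop, and image our protein in both conditions, before and after extraction. Cell lines may differ, so I will also check dynein at the nuclear rim myself.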